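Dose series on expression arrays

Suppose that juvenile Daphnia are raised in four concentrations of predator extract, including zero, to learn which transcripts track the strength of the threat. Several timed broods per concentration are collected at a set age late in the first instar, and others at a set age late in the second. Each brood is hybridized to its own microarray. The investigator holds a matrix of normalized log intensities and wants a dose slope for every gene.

Regressing intensity on dose alone assumes that equal age means equal progress toward molting. Yet carefully timed broods can divide into molt sub-stages whose profiles differ more than those of the treatments. If stronger extract slows the cycle, ordinary molt genes acquire convincing dose curves. Such a delay is unproven, but chance imbalance also distorts slopes.

Begin with the probes for kkv and nvd1, whose signals are low in postmolt, intermediate in transition, and high in premolt. Map them onto a principal component plot of roughly 500 highly variable genes to identify sub-stages. Then count arrays by dose and sub-stage, and compare doses only within a sub-stage in which they are replicated. Record anything left out.

Finer differences are handled by a covariate. Take the first principal component of the two markers' log intensities, regress it on instar, and call the residual phase. Within each instar, test the linear model `~ phase + dose` against `~ phase`. Finally, plot phase against dose. A trend suggests altered timing, and doses with no shared phase range cannot be compared independently of it.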